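Can one marker safely sort a sample? Tumour-cell counts in blood routinely reject anything bearing CD45 as a white cell. Some tumour cells bear it too, probably borrowed from white-cell vesicles, and so vanish from the count. Any identity rule can misfile populations on which it was never tested.

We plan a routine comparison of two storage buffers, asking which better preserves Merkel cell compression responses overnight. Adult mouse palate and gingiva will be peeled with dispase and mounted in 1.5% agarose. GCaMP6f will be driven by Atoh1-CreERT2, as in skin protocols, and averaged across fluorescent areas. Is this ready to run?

This plan also trusts a lone marker in a new setting, so other cells may be filed under the target's name. CD45 wrongly removes cells, whereas our driver would wrongly admit them. We could choose a buffer that preserves only the Merkel cells' neighbours.

Revise it first. Sparse evidence indicates that Atoh1-CreERT2 can label mostly non-Merkel cells in adult oral epithelium. Those cells also respond to compression, so a bright area cannot establish Merkel function.

1. Use VGLUT3-Cre to drive GCaMP6f.
2. Stain whole mounts from both regions for GFP and keratin 8.
3. Divide double-positive cells by GFP-positive cells, expecting about 95% in palate and in gingival clusters.
4. Compare buffers using individual cell bodies, keeping only clustered ones in gingiva.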